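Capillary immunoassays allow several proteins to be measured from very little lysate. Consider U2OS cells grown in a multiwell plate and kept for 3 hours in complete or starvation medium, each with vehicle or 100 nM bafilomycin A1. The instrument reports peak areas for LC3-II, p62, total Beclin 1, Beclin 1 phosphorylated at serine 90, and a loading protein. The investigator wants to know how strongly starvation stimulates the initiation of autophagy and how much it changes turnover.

Take the initiation measurement from the vehicle wells. Although bafilomycin is added to stop lysosomal degradation, it also acts upstream: 100 nM for 3 hours induces S90 phosphorylation in fully fed cells. N-acetylcysteine prevents the rise, which implicates reactive oxygen species produced when the vacuolar ATPase is inhibited. All of this happens before lysis, so a capillary inherits the problem just as a blot does. A drug-treated reference can make starvation look weak, and its peak can be misread as exhausted medium or antibody cross-reactivity.

1. For all four conditions, divide the phospho-S90 peak area by the total Beclin 1 area to obtain P.
2. Report P(starved, vehicle)/P(fed, vehicle) as the starvation response.
3. Report P(fed, drug)/P(fed, vehicle) separately. Do not subtract this drug contribution from the starved samples, because the two stimuli may not add.
4. Pretreat extra fed wells with 5 mM N-acetylcysteine for 1 hour, then give drug or vehicle. Disappearance of the induced peak supports an oxidative origin. Exclude these wells from the main comparison, since antioxidants may themselves change autophagy.
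5. Within each medium, estimate flux as loading-normalized LC3-II with drug minus that with vehicle. Compare this with p62 loss in vehicle wells. Mimicking S90 phosphorylation raises basal autophagy, so the drug might inflate fed flux, although that has not been shown.
6. If the drug response approaches the starvation response, look for a shorter exposure that accumulates LC3-II with little phosphorylation. Verify an uncertain peak with nonphosphorylatable S90A Beclin 1.

Evidence for the drug effect is qualitative and confined to a few human cancer lines, and support for the oxidative mechanism is thinner still. Steps 3 and 4 test both in your cells. MK2 and MK3 account for most S90 phosphorylation during starvation, but their involvement with the drug is unproven. Any other lysosomal inhibitor or phosphorylation site needs its own check.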